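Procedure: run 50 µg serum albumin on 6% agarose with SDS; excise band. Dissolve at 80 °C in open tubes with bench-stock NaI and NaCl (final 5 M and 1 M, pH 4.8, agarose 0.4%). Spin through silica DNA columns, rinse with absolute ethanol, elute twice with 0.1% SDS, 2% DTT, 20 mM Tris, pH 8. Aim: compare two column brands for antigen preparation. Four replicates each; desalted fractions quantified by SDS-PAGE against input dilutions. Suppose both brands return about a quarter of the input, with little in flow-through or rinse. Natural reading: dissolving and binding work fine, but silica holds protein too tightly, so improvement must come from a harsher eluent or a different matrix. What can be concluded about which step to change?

The natural reading assigns the missing three quarters to the silica, although nobody would have measured it there. SDS-PAGE against input dilutions counts only albumin that survives handling and still runs at its own size.

Retention is plausible, since denatured protein can stick firmly to silica and ethanol may precipitate it in place. But agreement between brands fits a shared upstream loss equally well. An empty flow-through also proves little if protein was already damaged or was lost during desalting.

The dissolving step comes from DNA recovery, where the cargo tolerates warm iodide fairly well. Albumin is more vulnerable. Iodide oxidizes to iodine on storage in air and light, and acid, heat and open tubes encourage this further. The 50 µg of albumin is under a nanomole, so in a millilitre of 5 M iodide, oxidation of just 0.01% would supply a several-hundredfold excess of iodine. Iodine can oxidize sulfur-containing residues and tryptophan, iodinate tyrosine and promote cleavage or aggregation. DTT in the eluent arrives too late to reverse most of that. Such damage could weaken the albumin band in every fraction, and would matter for an antigen even if recovery improved. A harsher eluent would not repair it.

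The supposed result therefore would not identify elution as the failing step, or show that dissolving works. Nor would it prove oxidation, which remains a risk to be tested.

I would examine dissolution first, before changing eluent or matrix. Dissolve matched bands in the present mixture and in fresh NaI with a reductant such as DTT in capped tubes, then compare identically desalted aliquots taken before the column, along with the eluates. Better recovery with protection would implicate the dissolving chemistry, while low pre-column recovery in both would point to other upstream losses. Only if intact albumin demonstrably enters the column and fails to leave should the elution be changed.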